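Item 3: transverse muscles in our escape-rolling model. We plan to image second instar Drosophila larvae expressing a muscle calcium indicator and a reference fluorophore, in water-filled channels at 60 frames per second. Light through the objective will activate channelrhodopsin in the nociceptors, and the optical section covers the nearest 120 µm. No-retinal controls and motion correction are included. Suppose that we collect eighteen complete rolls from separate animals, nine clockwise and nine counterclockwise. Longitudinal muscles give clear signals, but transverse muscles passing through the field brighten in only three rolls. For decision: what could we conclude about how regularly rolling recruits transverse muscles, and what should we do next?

A second instar larva is a few hundred micrometers thick, so the nearest 120 µm contains only part of its circumference. A complete roll carries every muscle through that section, which makes the coverage seem complete. But each muscle is seen for only part of its revolution, and positions around that revolution are not equivalent. A rolling larva holds a C-shaped bend while its body wall rotates through the concave and convex sides. If the channel keeps that bend roughly in one plane, the objective will repeatedly sample the same limited phases. Transverse muscles could contract on every roll while out of view.

Balancing clockwise and counterclockwise rolls does not ensure that the missing phases are covered, because reversing both rotation and bend gives a mirror image of the same movement. Clear longitudinal signals show that the imaging works, but those muscles may be recruited at a different phase. The reference fluorophore and motion correction make movement an unlikely explanation for the three positive rolls, and the no-retinal controls address responses to light alone. None of these reveals activity outside the section.

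The result would therefore show that transverse muscles brightened near the objective in three of eighteen rolls. Those three could reflect occasional recruitment, or they could be animals whose posture or timing brought a regular contraction into view. Collecting more rolls with the same geometry would leave both readings open.

The next step is to record rolls with opposing or additional views that cover the whole circumference, following identified transverse muscles and plotting their fluorescence ratio against position relative to the bend. If they brighten consistently at a previously hidden phase, model them as a regular component of rolling. If they stay quiet through most fully observed revolutions, model their recruitment as occasional. Until then, three in eighteen should not enter the model as a recruitment rate.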